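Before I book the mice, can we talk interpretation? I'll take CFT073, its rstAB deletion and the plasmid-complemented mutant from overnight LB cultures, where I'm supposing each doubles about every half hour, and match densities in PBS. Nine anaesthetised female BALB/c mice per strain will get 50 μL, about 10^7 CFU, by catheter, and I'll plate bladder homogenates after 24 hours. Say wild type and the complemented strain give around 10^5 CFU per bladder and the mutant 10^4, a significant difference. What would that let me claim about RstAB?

The first alternative I'd consider is that the mutant is simply a poor grower. A modest slowdown compounded over 24 hours could produce a tenfold gap, but if all three strains really double every half hour in LB, a general growth defect is unlikely. Do confirm that with growth curves, since overnight densities won't tell you, and plate the inocula to check that matched densities mean matched CFU. The mutant could still grow poorly in urine or tolerate bladder stresses badly, but those would be explanations of the phenotype and wouldn't undermine it.

The next is that something other than losing rstAB is responsible, such as a secondary mutation, a polar effect or a chance difference in type 1 fimbrial phase between cultures. Fimbrial state can shift bladder counts this much, so grow all three identically, preferably statically. However, restoration to wild-type counts by the plasmid makes an unrelated cause unlikely. Plasmid loss without selection would tend to weaken that rescue, so it couldn't readily explain the result you describe.

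Finally, 50 μL can reflux into the kidneys in mice. That is a common inoculation volume and applies equally to every group, so it shouldn't create a strain difference, although you won't be able to attribute the effect solely to events within the bladder.

You could therefore claim that RstAB contributes to bladder colonisation by CFT073 in this mouse model, with deletion lowering the 24-hour burden about tenfold and complementation restoring it. I'd say "promotes" or "is needed for full colonisation", since the mutant still colonises. The experiment wouldn't tell you whether adhesion, invasion, growth in urine or resistance to host defences is affected, nor establish effects on persistence or disease severity. For that claim, the design is sound and I'd book the mice.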